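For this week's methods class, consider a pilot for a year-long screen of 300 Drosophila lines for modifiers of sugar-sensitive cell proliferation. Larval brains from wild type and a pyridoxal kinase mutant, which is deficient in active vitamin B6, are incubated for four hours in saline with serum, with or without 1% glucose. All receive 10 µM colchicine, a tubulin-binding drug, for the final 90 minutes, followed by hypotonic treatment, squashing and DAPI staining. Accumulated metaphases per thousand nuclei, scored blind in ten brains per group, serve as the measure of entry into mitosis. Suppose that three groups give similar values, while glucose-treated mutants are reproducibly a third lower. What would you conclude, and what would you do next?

The natural reading is that glucose reduces mitotic entry when active B6 is scarce. Blind scoring and the three similar groups argue against scorer bias, a general effect of glucose, or a simple baseline defect in the mutant. Osmotic stress from about 55 mM glucose could affect mutants selectively, but that concerns why the number falls, and first we need to know what the number measures.

Colchicine does not itself hold a cell in metaphase. It removes the spindle, and the cell's own checkpoint does the holding. Your count is therefore the cells already in mitosis, plus those entering over 90 minutes, minus those escaping or dying. It reports entry only if retention is similar in all groups. Giving everyone the same dose does not guarantee that, because glucose-treated mutants might take up less drug or sustain the arrest less well. Cells that slip out decondense their chromosomes and join the denominator, so a normal entry rate could give exactly this result.

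Could the squash be responsible instead? From what I know of this system, B6 deficiency combined with glucose promotes chromosome breakage. Badly damaged figures might go unrecognised, although ordinary breaks leave metaphases easy to identify, so I rank that lower. The same damage could delay cells in G2, which makes reduced entry quite plausible. It does not establish it, and more brains scored the same way would not separate entry from escape.

This matters across 300 lines, since modifiers of drug transport or checkpoint strength would score as modifiers of proliferation. I would conclude with confidence only that glucose lowers metaphase accumulation in the mutant under colchicine.

Before starting the screen, I would film brains from the same four groups with a fluorescent histone, with and without colchicine, over the same final 90 minutes. Count new mitotic entries per observed neuroblast in the drug-free brains, and follow arrested cells in the treated ones. If entry falls by about a third and arrest holds equally, go ahead with the squashes. If entry is unchanged, the screen needs a direct entry readout instead.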